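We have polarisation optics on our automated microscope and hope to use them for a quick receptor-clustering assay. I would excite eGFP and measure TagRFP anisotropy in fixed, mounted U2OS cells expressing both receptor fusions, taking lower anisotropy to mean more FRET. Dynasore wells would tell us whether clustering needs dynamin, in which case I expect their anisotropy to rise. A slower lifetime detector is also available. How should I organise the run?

Your predicted rise could occur with clustering unchanged. In fixed, Mowiol-mounted MTLn3E cells with this pair on CXCR4, dynasore treatment adds light to both channels and raises acceptor-channel anisotropy. It also shrinks the apparent donor lifetime to about a third. That warrants checking any inhibitor in your U2OS preparation.

Begin with empty wells, untransfected cells and eGFP-only cells, each receiving compound or solvent and your full processing. Collect raw intensities and lifetimes in both channels before fixation and once mounted. Keep only compounds that add no fluorescence and preserve the donor lifetime.

For the assay, calculate r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), using the parallel and perpendicular intensities, with G correcting for unequal detection. Measure donor lifetime in the same wells. Real FRET lowers both values. A shorter lifetime with higher anisotropy is probably an artefact, so inspect the raw images for glow between cells. Agreement can still conceal weak contamination, which is why the blanks come first.

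Replace your dynasore wells with dynamin knockdown wells, and confirm that they stop receptor uptake.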